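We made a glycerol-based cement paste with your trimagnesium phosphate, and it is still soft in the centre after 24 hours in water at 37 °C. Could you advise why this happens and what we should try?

The most likely cause is that too little water is reaching the centre. These pastes set as water replaces glycerol, and the outer layer can harden into a shell that slows the exchange. A few millimetres in a day is typical, so thick or enclosed samples often stay soft inside.

As a quick check, mix a little of the soft core with a few drops of water and keep it covered at 37 °C. If it hardens within an hour or two, the chemistry is sound and water access is the problem. Assuming you use an ammonium phosphate activator, I would work through these in order:

1. The sample may be too thick or enclosed. Try a 2 mm disc open on both faces, and demould larger pieces as soon as they hold their shape. For thick sections, try replacing 10 to 20% of the glycerol with water just before use, as this paste will not keep.

2. There may be too little activator, or it may be leaching out. Suspect this if the core hardens with ammonium phosphate solution but not with water. Start with 30 to 50 g of finely ground diammonium hydrogen phosphate per 100 g of powder. Without an activator, crystalline trimagnesium phosphate sets very slowly.

3. The paste may contain too much glycerol, leaving the grains too far apart to bind. Even thin discs will then be weak or crumbly. Raise the solids content in steps of 2 to 3 wt% as far as extrusion allows.

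4. The powder may be too coarse or have picked up moisture. Mix 2 g with 1 ml of 3.5 M diammonium hydrogen phosphate solution. If it has not stiffened within about 30 minutes, try an unopened pack or mill to a median of 10 to 20 µm. Going down to a few microns is unlikely to help in glycerol, as it may restrict water entry further.

If you need sections much over 10 mm to harden within a day, mixing the powder with that solution at the point of use is more dependable, because water is then present throughout.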